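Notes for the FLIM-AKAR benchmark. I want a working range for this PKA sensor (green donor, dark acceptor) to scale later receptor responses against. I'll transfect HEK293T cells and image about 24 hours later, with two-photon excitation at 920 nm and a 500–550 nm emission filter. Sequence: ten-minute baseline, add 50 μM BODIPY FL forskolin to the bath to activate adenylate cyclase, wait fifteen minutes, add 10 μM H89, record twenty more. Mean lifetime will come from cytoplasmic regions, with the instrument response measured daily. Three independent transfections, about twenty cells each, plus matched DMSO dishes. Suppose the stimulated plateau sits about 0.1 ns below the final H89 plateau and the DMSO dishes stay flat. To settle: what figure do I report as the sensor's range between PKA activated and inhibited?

FLIM-AKAR reports phosphorylation as a shortening of its green donor's lifetime, but the measured mean includes every photon passing the filter. BODIPY FL is itself a bright green fluorophore, emitting near 510 nm, and is two-photon excitable at 920 nm. Its lifetime is roughly 5–6 ns, against roughly 2 ns for the sensor. At 50 μM, this lipophilic conjugate will enter cells and load their internal membranes, so cytoplasmic regions will include its light.

The effect is large relative to the signal. Even a 5% share of photons would raise the mean by roughly 0.15–0.2 ns, and the real share could be far higher. Dye is present at both plateaus, but it does not cancel: it dilutes the sensor's contribution, and continued uptake could lengthen the later reading regardless of H89. The 0.1 ns gap could thus be a compressed response, dye accumulation or both. DMSO dishes contain no dye and cannot reveal this, nor can the instrument response correct it.

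No sensor range can be reported from this design, and 0.1 ns should not be used to scale receptor responses. Run the same sequence with unlabelled forskolin at 50 μM, then report the H89 plateau minus the forskolin plateau, averaged within each transfection and then across the three. If any BODIPY data have already been collected, imaging untransfected cells with the conjugate will show how heavily they are contaminated.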